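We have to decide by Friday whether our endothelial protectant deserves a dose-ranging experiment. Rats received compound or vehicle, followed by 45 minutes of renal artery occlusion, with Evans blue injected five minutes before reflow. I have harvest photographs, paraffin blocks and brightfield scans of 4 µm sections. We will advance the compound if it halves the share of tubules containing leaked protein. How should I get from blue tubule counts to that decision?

A quick count could put both groups near zero and make you discard a useful compound. Escaped Evans blue can be invisible in thin paraffin sections under brightfield, even from intensely blue kidneys.

Recut the blocks and immunostain for albumin, quenching endogenous peroxidase and including no-primary controls. Base your decision on each rat's percentage of tubules with brown lumens or diffusely brown cytoplasm, ignoring vessels and fine droplets. Keep the existing scans for showing where blood returned. Evidence for this disappearance is limited, so check both readouts against your photographs.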